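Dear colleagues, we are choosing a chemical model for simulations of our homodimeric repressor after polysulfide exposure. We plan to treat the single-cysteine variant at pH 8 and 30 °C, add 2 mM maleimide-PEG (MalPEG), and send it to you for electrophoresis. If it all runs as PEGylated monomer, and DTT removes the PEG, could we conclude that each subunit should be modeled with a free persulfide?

Thank you for asking before making the samples. You would be inferring a molecule's earlier structure from what remains after chemical processing. Fragile structures can rearrange or come apart along the way, so the original is undercounted and its descendant takes its place. This happens to RNA propargylated at adenosine N3, which emerges from routine gel purification 10 Da lighter, probably through ring opening and loss of a formyl group.

In your sample, the vulnerable structure would be a link between subunits, probably a bridge containing extra sulfurs. Dimers made by polysulfide can separate during MalPEG labeling, although the mechanism is only inferred. You might then simulate two unconnected cysteines when the real protein has them tied together.

The result you describe would support sulfur incorporation, but an entirely covalent dimer can give it too. Please withdraw an aliquot after polysulfide and before MalPEG, and send it with the labeled and labeled-then-reduced portions. We will run all three side by side on non-reducing SDS-PAGE, without boiling. If the unlabeled protein is monomeric, a persulfide or longer chain is a supported model. If it is dimeric and becomes PEGylated monomer on labeling, use an intersubunit sulfur bridge as your working model.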